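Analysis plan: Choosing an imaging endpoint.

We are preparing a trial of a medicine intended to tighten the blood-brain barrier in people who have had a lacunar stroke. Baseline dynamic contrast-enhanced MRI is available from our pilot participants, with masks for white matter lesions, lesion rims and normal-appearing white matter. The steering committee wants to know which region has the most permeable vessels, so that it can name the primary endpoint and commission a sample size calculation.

The obvious choice would be the region with the largest Patlak slope, PS. Because PS is approximately permeability times vessel surface area, that rule could build the trial around tissue that simply has more vessel wall. We will therefore proceed as follows.

1. We will remove lesion voxels whose cerebrospinal fluid probability exceeds 0.05, then estimate PS and fractional plasma volume (vp) from each participant's region-averaged curves.
2. We will summarise both by region. Published findings are inconsistent about the direction of lesion vp, rim vp and rim PS, so we will determine each locally.
3. We will plot PS against vp to assess overlap, linearity and similarity of slopes.
4. Our central analysis will be `mmrm(PS ~ region + vp + us(region | id), data = pilot)`, paired with an otherwise identical model lacking vp. The committee will receive both sets of contrasts, their confidence intervals and the vp effect.
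5. Sensitivity analyses will separate participant mean vp from regional deviations, include age, sex and vascular risk, and substitute extended Tofts estimates.
6. Since PS and vp can both climb towards the ventricles, we will calculate depth from voxel distances as d_cortex / (d_cortex + d_ventricle). We will cut normal white matter into three equal-volume bands and compare lesions with the matching band.

A region whose PS is raised in both models will be the better-supported candidate, though its permeability will remain an inference. A region raised only before adjustment will stay on the shortlist. Plasma volume is an imperfect stand-in for surface, and lesions with fewer but wider vessels carry more plasma for each unit of wall. Dropping them could discard the very tissue the medicine is meant to treat.

If the choice turns on such a region, we will seek a separate surface estimate from vessel architecture imaging and divide PS by it before fixing the endpoint and sample size.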